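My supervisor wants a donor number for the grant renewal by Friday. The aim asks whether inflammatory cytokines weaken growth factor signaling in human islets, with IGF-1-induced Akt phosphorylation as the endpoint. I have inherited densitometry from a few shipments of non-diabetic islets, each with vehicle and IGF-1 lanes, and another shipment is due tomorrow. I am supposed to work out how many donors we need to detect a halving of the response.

Before calculating power, I need to know that there is a response to halve. Islets that have been isolated and shipped are often already resistant, partly because overactive mTOR/S6K1 suppresses IRS signaling. If the inherited IGF-1 lanes sit near vehicle, recruiting more donors won't repair the endpoint, and we might wrongly call the cytokines harmless. Raising the ligand dose would leave that downstream block in place.

I'll let tomorrow's islets recover overnight, then compare vehicle, IGF-1 at 100 ng/mL, MSDC-0160, and the pair for 90 minutes in medium with serum. MSDC-0160 turns mTOR down. From 10, 20 and 50 µM, I want the smallest dose that clearly restores both Thr308 and Ser473 over total Akt, with reduced phospho-S6 as confirmation.

If that works, we'll test cytokines against the restored response. My target effect becomes half the gap between combination and vehicle, and the donor number stays provisional until repeats give me a variance.

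Support for this approach is thin and experience elsewhere is mixed, so our pilot decides. A dependable response to IGF-1 alone would let me omit the drug.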